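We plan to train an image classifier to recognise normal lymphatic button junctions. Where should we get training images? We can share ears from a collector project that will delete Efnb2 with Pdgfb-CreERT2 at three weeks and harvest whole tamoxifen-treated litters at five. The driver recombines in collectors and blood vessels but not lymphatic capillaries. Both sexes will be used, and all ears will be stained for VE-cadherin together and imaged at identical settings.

Best answer: Batch effects are the usual fear with a classifier, but your shared staining run and settings deal with those.

I would look instead at the fact that some of your genetically intact vessels empty into damaged ones. A structure can suffer when its outlet fails, although nothing was done to it directly. Here the outlets are the mutant collectors. If you label the capillaries feeding them as normal, your classifier will learn to accept disordered junctions and will miss real defects later.

With this driver and induction age, capillary buttons become irregular and disrupted within two weeks, without any added challenge. Poor drainage is probably responsible, though it hasn't been measured. Nor is the affected fraction known, so don't count on picking out good fields by eye.

Take every normal training image from tamoxifen-treated, Cre-negative littermates. Find capillaries by tracing back from blind ends, and set your ranges for button length, spacing and orientation from those animals. Keep mutant images in a separate set, identifying segments by valves and network position too, because mutant collectors can acquire LYVE1.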